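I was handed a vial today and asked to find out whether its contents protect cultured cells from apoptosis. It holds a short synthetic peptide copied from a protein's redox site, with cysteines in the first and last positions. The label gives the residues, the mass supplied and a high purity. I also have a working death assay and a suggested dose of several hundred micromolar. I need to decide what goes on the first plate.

Most people would dissolve it fresh and go straight to the rescue experiment. But matching residues does not tell me that I have the protective compound. With an acetylated N-terminus and an amidated C-terminus, such a peptide can save cells, whereas with free ends it can badly injure them. Suppliers leave the ends free unless asked.

So I will find the certificate and set it beside the published methods. Ac- and -NH2 are what I want. If I see H- and -OH, my working prediction is that the peptide alone will kill cells at this dose, and I will order capped peptide and controls.

That prediction rests on little evidence, so my first plate will check it. I will run both forms, if available, from 10 to 600 μM without the death stimulus, under otherwise identical conditions. Only doses giving about 90% or more by 100 × (treated − blank)/(untreated − blank) go forward.

A free amine beside a thiol might promote peroxide production, which purity would not prevent. If cells die, adding catalase will test that idea.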